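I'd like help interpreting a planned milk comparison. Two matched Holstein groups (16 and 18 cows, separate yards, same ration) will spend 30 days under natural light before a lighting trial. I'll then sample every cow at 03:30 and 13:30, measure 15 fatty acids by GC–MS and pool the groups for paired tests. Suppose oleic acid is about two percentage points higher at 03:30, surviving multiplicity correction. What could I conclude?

You could conclude that, under natural light and this feeding and milking routine, oleic acid makes up about two percentage points more of the measured fatty acids in 03:30 milk than in 13:30 milk. That is a sound baseline for your lighting trial.

Separate yards might give the groups different fatty acid profiles, but your test compares each cow with herself. If one yard ran three points higher at both milkings, that offset would disappear on subtraction. All 34 cows contribute to both times, so a difference in group levels cannot create the result. The yards would need different night-to-day changes for the pooled figure to describe them poorly, and matched cows on the same ration and light cycle give little reason to expect that. Pooling is appropriate.

The finding concerns milking time, without identifying its cause. If those are the two daily milkings, the samples represent about 14 and 10 hours of accumulation, spanning different periods of feeding and rest. Greater use of oleic-rich body fat overnight is one plausible explanation, while any effect of light itself is for the subsequent trial to establish. Because the values are proportions, they describe the composition of the fat rather than the grams secreted.

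Report the mean within-cow difference, its confidence interval and the adjusted P value as a time-of-day difference in milk fat composition.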